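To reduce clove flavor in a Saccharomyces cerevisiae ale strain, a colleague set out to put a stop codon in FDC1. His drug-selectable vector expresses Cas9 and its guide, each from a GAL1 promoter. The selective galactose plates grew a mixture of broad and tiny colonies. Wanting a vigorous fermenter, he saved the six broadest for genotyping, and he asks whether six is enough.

The GAL1 promoter appears twice in this vector, which matters more than the number he saved. The copies can recombine, probably discarding editing machinery while preserving drug resistance. The resulting cells escape the burden of Cas9 expression and DNA repair, so they tend to form broad colonies that lack the edit. He should return to the plates, choose tiny, well-isolated colonies, and confirm the stop codon by PCR and sequencing. This holds even though losing FDC1 should not slow growth. He can judge vigor after the confirmed clones have lost the vector.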